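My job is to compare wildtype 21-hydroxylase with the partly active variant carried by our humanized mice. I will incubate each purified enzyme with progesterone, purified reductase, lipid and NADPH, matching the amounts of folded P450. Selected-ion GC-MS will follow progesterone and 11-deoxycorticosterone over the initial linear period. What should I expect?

Unequal enzyme loading would be most people's concern, but the folded P450 is matched. I am also watching only two predicted compounds, which can mislead when an animal converts them into something unexpected. In deficient mice, extensive hydroxylation makes the urinary marker for both sexes a tetrahydroprogesterone with three extra hydroxyls, which human analogy misses. Tetrahydrocorticosterone, undetectable in males, serves only for females.

All of that requires the animal's other steroid-metabolising enzymes, and my tubes contain none. The reductase merely supplies electrons to the P450, so the textbook substrate and product are the right things to follow.

I expect the variant to make 11-deoxycorticosterone more slowly and leave more progesterone. I will run the selected-ion method as written and compare initial rates.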